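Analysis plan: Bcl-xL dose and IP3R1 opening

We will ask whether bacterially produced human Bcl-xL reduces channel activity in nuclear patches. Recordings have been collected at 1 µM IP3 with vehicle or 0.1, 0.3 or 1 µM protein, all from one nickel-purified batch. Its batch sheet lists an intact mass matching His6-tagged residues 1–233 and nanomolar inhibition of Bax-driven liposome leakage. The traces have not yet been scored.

Patch currents arise as channels switch between closed and open states, and an inhibitor reduces the fraction of time spent open. With Bcl-xL, that reduction can be missed if the membrane anchor was omitted by design or clipped during expression. Our batch has the mass of the complete protein and works on liposomes, so this concern does not apply and we will use the standard analysis.

1. We will score traces blind to treatment, excluding unstable seals by criteria fixed beforehand.

2. We will detect openings at half the single-channel amplitude. Open probability will equal the time-averaged number of open channels divided by the number in the patch.

3. Each nucleus will count as one replicate, because events within a recording are not independent.

4. We will compare each dose with vehicle and report differences with confidence intervals adjusted for the three comparisons.

A decrease will be read as inhibition. A narrow interval around zero will count against an appreciable effect on this isoform at this IP3 concentration, while a wide one will be reported as inconclusive.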